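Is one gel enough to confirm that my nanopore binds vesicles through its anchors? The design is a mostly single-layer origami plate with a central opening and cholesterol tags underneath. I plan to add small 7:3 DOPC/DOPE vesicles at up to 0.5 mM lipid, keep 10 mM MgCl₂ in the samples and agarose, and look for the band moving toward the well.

You also need a pore without cholesterol, because Mg²⁺ can make origami adsorb to those vesicles regardless of tags. Labs don't all get the same result, and the evidence is gel images rather than binding measurements, so check yours. Run the untagged pore with zero and 0.5 mM lipid in your usual buffer, without extra NaCl.

Repeat that pair with pores and vesicles in 50 mM HEPES, 500 mM NaCl, pH 7.6, using magnesium-free gel and running buffer. After exchanging the pores, look for intact shapes by atomic force microscopy and one sharp lipid-free band.

Is dropping magnesium certain to work? No. It can stop the adsorption while leaving origami intact, but your design might not keep its fold, or might stick for another reason.

If the untagged pore doesn't shift in your usual buffer, stay there. If it shifts in both, investigate other causes. If only the magnesium gel shifts it and the exchanged pores are intact, measure anchoring without magnesium.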